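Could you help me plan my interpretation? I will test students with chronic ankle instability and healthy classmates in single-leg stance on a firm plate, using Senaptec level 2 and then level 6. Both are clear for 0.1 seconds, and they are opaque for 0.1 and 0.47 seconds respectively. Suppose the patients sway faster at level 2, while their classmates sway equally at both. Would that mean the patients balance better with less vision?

Those readings come from changing occlusion, flicker and order together: 50% at 5 Hz first, then 82.5% at 1.75 Hz. Level 6 can fail to add sway, and thin evidence suggests your reversal can occur in ankle instability. The cause is unknown, with flicker and practice both possible.

Counterbalance where safe, report both quantities, and treat levels as categories. Compare percent change from normal vision, testing the group-by-setting interaction before pooling. Don't conclude that less vision helps, and call level 6 harder only if it proves so in both orders.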